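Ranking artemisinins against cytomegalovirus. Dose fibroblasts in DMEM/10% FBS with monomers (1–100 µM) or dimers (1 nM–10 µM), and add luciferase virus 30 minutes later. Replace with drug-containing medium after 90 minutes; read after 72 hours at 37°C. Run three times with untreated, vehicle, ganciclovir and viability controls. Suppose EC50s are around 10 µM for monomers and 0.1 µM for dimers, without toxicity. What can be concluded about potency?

The light reports luciferase made by infected cells. Without antiviral activity, it should stay near vehicle levels unless cells die or the enzyme is inhibited. The viability controls address cell death, and enzyme inhibition strong enough to mimic a 0.1 µM EC50 is unlikely for these compounds.

Breakdown in warm, serum-containing medium deserves more attention, since loss of monomer would raise its apparent EC50. Some loss is likely, particularly for artesunate and its active product dihydroartemisinin. However, if activity follows average exposure, a half-life of 5 to 10 hours would cost roughly five- to tenfold over 72 hours. Explaining the whole hundredfold gap would require a half-life near 30 minutes across the monomers, with perfectly stable dimers. That is implausible, because artemisinin and artemether are considerably more durable, and the dimers depend on the same vulnerable endoperoxide. Having two endoperoxides per molecule accounts for only another twofold.

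The dimers are therefore about 100 times more potent than the monomers against cytomegalovirus in this assay, at nontoxic concentrations. Stability may contribute to the exact ratio, which describes cellular potency and not target affinity, but it is very unlikely to account for the ranking.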